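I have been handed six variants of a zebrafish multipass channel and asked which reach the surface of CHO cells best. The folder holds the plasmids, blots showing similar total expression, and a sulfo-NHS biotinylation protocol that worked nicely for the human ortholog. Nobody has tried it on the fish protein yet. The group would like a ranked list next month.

A biotinylation band reflects surface abundance multiplied by labeling efficiency, so I need to know that this fish construct can be labeled. The human result cannot tell me. Lipid-tagged human TMC1 labels well, while its mouse counterpart labels weakly despite reaching the surface, possibly because its lysines are inaccessible.

I'll inspect the predicted structure and cross off extracellular lysines that are buried, salt-bridged or against the membrane. The protocol stays only if exposed lysines remain, my variants leave them undisturbed, and a known surface version labels well above an ER-retained one.

Failing that, I'll coexpress mCherry fusions, including both controls, with EGFP-CAAX and take confocal sections, choosing cells blind under fixed settings. Each cell's score will be the marker intensity where both channels pass threshold, divided by all marker intensity above threshold. I'll average across independent transfections and trust only large gaps, since fine ranking is unvalidated. Then I'll blot isolated plasma membranes from the leaders, normalize to Na/K-ATPase, compare with the retained control and check for ER contamination.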